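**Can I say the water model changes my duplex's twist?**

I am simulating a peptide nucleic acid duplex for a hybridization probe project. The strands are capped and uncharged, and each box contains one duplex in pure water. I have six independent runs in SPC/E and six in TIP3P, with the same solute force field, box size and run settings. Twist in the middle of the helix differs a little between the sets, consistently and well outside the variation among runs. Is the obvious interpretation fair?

**Best answer:** Yes, attribute the difference to the water model and write up the direct comparison.

There is a reason people hesitate over this claim for RNA. Those simulations normally contain counterions, and choosing another water usually loads another set of ion parameters. The potassium commonly paired with SPC/E makes more contacts with the major groove and phosphates than its TIP3P counterpart, even at equal salt concentration. Much of an apparent hydration effect on inclination can then belong to the ions. In that setting, you would run each water with both ion sets and count the bound cations before drawing conclusions.

Your duplex is neutral and sits in pure water. No ions are present to bind differently, and the water model is the only thing you changed.

Average the twist within each run, leaving out the fraying ends, and treat each run as one observation. Report the difference between the two sets with its uncertainty. That shows sensitivity to the water model, although deciding which model is more realistic would require experimental data.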